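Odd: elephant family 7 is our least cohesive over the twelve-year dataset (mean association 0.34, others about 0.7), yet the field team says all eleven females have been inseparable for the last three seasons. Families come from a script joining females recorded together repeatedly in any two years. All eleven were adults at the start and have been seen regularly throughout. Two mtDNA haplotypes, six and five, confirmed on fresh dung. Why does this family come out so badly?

Family 7 is most likely two families that merged about three seasons ago. Your script needs only two years together to join them and never drops a link, but the mean covers all twelve. The haplotypes support this, indicating at least two maternal lines.

With a split of six and five, 30 of the 55 pairs cross between families, so nine years apart would drag the average well down.

Recalculate association and modularity by year, then compare the blocks with the haplotypes. You should see two blocks, with cross-block values rising, perhaps gradually, and staying high. If so, keep them as two families, record when they merged, and ask the field team whether a matriarch died around then. If the values just rise and fall, keep one family with two labelled subgroups. There's no firm cutoff, so if unsure, analyse it both ways.

If association was low within the blocks too, check the early records for incomplete group identification.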